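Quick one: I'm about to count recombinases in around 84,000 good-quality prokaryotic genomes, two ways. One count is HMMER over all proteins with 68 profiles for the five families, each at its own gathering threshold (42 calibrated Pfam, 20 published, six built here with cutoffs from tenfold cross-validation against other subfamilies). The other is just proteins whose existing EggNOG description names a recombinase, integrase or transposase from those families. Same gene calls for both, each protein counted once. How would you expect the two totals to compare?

Your two counts respond to different things. HMMER scores whether a protein contains a sequence resembling a recombinase domain. The EggNOG count depends on the protein being assigned to an orthologous group whose description happens to use the right words. Divergent recombinases, and those described as hypothetical, DNA-binding or simply phage proteins, can pass the first test and fail the second.

Could the extra profile hits just be noise from such a large search? You have roughly 300 million proteins, so about 20 billion comparisons. If there were no unannotated recombinases at all, a rough chance rate of one in ten million comparisons would add about 2,000 hits, and gathering thresholds are generally at least that strict. At tens of recombinases per genome, your total should be in the millions, so chance would need to be about a hundred times more generous to matter. Real relatives with other jobs, such as RNase H-like nucleases, are a more plausible source of false hits, but curated and cross-validated cutoffs should exclude most. Without real additional recombinases, you would see a small surplus crowded near the cutoffs or confined to a few profiles, rather than strong domain matches across families.

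The descriptions can also overcount, since transposase fragments and accessory subunits may inherit the name while lacking the catalytic domain. That will give you some EggNOG-only proteins and narrow the gap, but it probably won't outweigh the many mobile element proteins with vague or missing descriptions. Housekeeping enzymes such as XerC and XerD should appear in both counts.

I'd expect the HMMER total to be clearly larger, with most of the EggNOG set contained within it. As a rough guess, the excess will be tens of percent, though its size depends on your EggNOG version and keywords. Most of the extra hits should be real family members that the descriptions missed.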